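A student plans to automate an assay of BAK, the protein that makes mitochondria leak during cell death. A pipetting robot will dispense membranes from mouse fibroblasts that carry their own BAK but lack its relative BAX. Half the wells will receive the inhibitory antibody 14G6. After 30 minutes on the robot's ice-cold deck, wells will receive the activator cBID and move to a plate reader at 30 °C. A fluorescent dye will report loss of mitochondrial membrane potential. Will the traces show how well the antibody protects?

**1. Most people would simply run the program and compare traces. What would they miss?**

They would underestimate protection. In fibroblast membranes, 14G6 blocks human BAK after incubation on ice, but needs 30 °C to bind and block mouse BAK efficiently. The reader supplies that warmth only once cBID is already at work.

**2. How should the program change?**

Give the membranes and antibody time together at 30 °C before dispensing cBID. Begin with 0.1 mg/mL antibody for 30 minutes, amounts taken from the cold procedure. Include wells lacking antibody, lacking cBID and lacking both, all warmed alike, and measure protection against those given cBID alone. If warming by itself makes the mitochondria leak, shorten or cool that step.

**3. Would some remaining dye loss mean that the antibody had failed?**

No. Warm incubation gives efficient inhibition, though it is unsettled whether the block is total. Score protection by its degree, and put the 30 °C step ahead of cBID in the robot's program.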